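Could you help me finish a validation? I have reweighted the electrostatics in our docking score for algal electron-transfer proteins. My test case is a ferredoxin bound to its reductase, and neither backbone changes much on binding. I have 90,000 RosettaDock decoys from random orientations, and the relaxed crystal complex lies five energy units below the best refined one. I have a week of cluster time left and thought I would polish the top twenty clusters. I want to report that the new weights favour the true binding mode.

Spend that week on replica exchange. Your native was handed its funnel, while deeper rivals may never have been reached, and polishing only revisits what you found. Run four independent low-resolution, rigid-body simulations at three temperatures spanning mostly bound to mostly unbound, so that the partners repeatedly separate and rebind. Discard the hottest level and interchain scores above +10, then refine all remaining poses and your native reference identically. A clearly deeper wrong basin fails the weights. Converged runs with the native clearly lowest earn a provisional pass. Anything else is inconclusive.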